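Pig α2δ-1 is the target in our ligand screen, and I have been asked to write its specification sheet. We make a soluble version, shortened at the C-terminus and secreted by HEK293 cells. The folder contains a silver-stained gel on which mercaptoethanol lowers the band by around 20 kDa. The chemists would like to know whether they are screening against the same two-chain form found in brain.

The natural first move is to subtract one band size from the other and credit the difference to δ. I shouldn't, because soluble α2δ-1 can drop that far on reduction and still be mostly one chain. Little cleavage is the expectation for similar porcine constructs as well as human ones, but that evidence is narrow, so ours needs its own check.

I'll find a δ antibody that recognises pig protein and probe reduced and unreduced lanes, keeping small products on the gel. Strong staining of the reduced upper band, with little free δ, would mean that most chains are uncut.

I'll also calculate the mass of our shortened δ, which should be roughly 11 kDa before glycans. Then I'll compare desalted samples by linear MALDI-TOF, one untreated and one given 10 mM DTT overnight at 4 °C. Cleaved protein should lose at least that much, and uncleaved protein almost nothing. Conflicting answers would send me back to reduce with denaturant.

The sheet will provisionally give both gel sizes and say "likely mostly single-chain, confirmation pending".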